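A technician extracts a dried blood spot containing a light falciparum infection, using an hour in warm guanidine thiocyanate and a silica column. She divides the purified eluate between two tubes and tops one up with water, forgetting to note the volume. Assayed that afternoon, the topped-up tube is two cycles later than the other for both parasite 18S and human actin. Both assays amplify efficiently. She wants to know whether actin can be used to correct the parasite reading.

The usual correction uses actin, and its weakness is assuming that both targets change equally. Overnight lysis in hot guanidine can break that assumption, losing scarce parasite DNA while human recovery improves. Here, however, the tubes were split after purification, so they share one extraction.

Adding water divides both concentrations by the same factor, D. Each cycle doubles the product, so both Cts rise by log2(D). Actin's two-cycle delay therefore gives D = 2^2 = 4. Multiply the diluted tube's parasite concentration by four. The ordinary correction holds.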